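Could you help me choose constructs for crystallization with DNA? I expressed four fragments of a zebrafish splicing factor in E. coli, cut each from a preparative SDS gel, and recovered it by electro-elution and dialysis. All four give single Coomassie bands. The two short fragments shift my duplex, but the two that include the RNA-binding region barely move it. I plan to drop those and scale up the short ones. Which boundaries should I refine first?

Keep all four until you have repeated the shifts with RNA removed. Bacterial RNA can stay with a protein through SDS purification, invisible to Coomassie, and suppress DNA binding. Your ranking may reflect how much RNA each fragment carries.

1. Divide each stock. Incubate half with RNases A and T1, starting at 0.5 and 20 units per 500 ng protein, for 30 minutes at 37°C. Give the other half buffer.
2. Spin, and verify that the protein stays dissolved. Look for no RNA on stained agarose and an A260/280 near 0.5–0.7 after removing digestion products.
3. If RNA persists or protein precipitates, try anion exchange or on-column 4–8 M urea washes with refolding. Their effects on DNA binding are untested.
4. Titrate both halves against your duplex together. Include duplex plus RNase at every carryover concentration, since RNase A can bind DNA, and each half without duplex, since host DNA can imitate a shift.

Choose boundaries from the soluble, RNA-free samples. Evidence for this masking is limited, so let the paired titrations decide whether your ranking stands.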